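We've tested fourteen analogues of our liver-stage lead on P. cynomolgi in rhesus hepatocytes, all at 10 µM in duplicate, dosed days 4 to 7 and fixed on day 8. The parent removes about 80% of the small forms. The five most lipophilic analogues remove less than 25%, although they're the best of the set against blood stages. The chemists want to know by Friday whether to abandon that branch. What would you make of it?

I wouldn't abandon the branch yet. My best bet is that those five aren't reaching the parasite at a useful concentration. Lipophilic compounds tend to be cleared faster by hepatocytes, which blood cultures don't test, and they're also more prone to precipitation and binding to serum or plastic. They may also be toxic at 10 µM, or their blood-stage potency may simply not carry over to hypnozoites.

Look first at host nuclei. In vivax assays, damaged hepatocytes can leave dying hypnozoites countable, so an active compound looks inactive at a toxic dose. That may not hold for cynomolgi, but if the five cost about 20% or more of nuclei, retest at 1 and 0.1 µM. Make sure the parent's 80% isn't nonspecific toxicity either.

Then look at the schizont counts in the same wells. If schizonts survived too in a healthy monolayer, poor exposure is likely. If they were cleared, active compound got in and a real stage difference becomes more plausible, although hypnozoites may just need more. Check the images for crystals.

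Before Friday, incubate the five and the parent with uninfected rhesus hepatocytes in assay medium, with cell-free controls, and measure compound by LC-MS at 0, 4 and 24 hours. Loss only with cells suggests metabolism or uptake, while loss without them suggests precipitation, adsorption or instability. Add solubility and free fraction if you can.

I'd tell the chemists to pause that branch for one more infection, running dose responses with and without the CYP inhibitor 1-aminobenzotriazole. If the inhibitor restores activity, they have a metabolic clearance problem to fix. If the analogues stay inactive across nontoxic doses, including free exposures matching the parent's, drop them for radical cure and keep them as blood-stage leads.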